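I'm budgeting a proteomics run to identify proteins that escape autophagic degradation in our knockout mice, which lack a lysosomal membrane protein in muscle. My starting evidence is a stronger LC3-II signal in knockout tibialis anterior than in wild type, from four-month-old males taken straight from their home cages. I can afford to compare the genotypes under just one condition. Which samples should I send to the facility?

Send muscle from a condition in which you have demonstrated reduced flux. Extra LC3-II might simply mean that more autophagosomes are forming, which would undermine your candidate list.

Begin by checking that colchicine lifts LC3-II above vehicle in your fed wild types. Use 0.4 mg/kg intraperitoneally at 0 and 24 hours, with collection at 48. It commonly does, and fed mice can then distinguish genotypes, but reports are inconsistent.

Next, treat both genotypes in numbers based on the pilot's variability. On shared, normalized blots, take colchicine minus vehicle means as flux and test the genotype-by-colchicine interaction. If fed knockouts show lower flux, submit fed, vehicle-treated muscle.

Should the pilot fail, more drug is unsafe, since mice can die at 0.6 mg/kg. In that event, or if induced degradation interests you, include arms fasted during treatment. Arrange explicit approval, water and close observation, and establish the minimum fast that gives accumulation. A deficit there justifies submitting fasted, vehicle-treated muscle, but your list will concern induced autophagy. A failed fed pilot leaves basal flux undetermined.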